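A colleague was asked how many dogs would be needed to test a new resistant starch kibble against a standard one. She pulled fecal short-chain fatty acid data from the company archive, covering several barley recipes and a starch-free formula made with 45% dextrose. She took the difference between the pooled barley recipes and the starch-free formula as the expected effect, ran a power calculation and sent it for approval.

Review: Check the archived stool scores before using this effect size. So much dextrose can cause diarrhea, probably osmotic, with depressed fatty acids, raised pH and altered microbiota. Your difference may measure illness, leaving the new trial badly underpowered. Findings elsewhere are mixed, so confirm what happened to these dogs.

If they had diarrhea, recalculate using the variance from tolerated recipes and the smallest worthwhile difference. Do likewise if records are missing. Plan for a modest effect, because quadrupling a low resistant starch content may hardly move total fatty acids.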